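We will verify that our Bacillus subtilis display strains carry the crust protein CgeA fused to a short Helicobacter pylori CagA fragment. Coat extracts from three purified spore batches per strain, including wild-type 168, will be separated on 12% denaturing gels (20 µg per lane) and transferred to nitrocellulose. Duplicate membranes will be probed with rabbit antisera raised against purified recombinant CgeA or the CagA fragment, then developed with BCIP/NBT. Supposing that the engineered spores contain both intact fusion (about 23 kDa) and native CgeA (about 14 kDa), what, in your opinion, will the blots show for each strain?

The two antisera give complementary readings: anti-CgeA should recognise both native protein and fusion, whereas anti-CagA should recognise only the fusion. A wrong conclusion despite clean controls would therefore require a misidentified band or a form of CgeA that never reached the membrane.

Misidentification could arise if anti-CgeA cross-reacts with another coat protein. Such a protein would also appear in strain 168, so it could not readily pass for the fusion. To mislead, it would have to run near 23 kDa, occur only in engineered spores and coincide with an anti-CagA band, which is very unlikely. A cross-reacting protein at 14 kDa is the real blind spot, since every strain would show it and only a cgeA deletion would expose it. However, serum raised against purified CgeA makes this coincidence unlikely, and it would not affect identification of the fusion.

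Further back, cross-linking or glycosylation in the crust could leave some CgeA unextracted or slowly migrating. Nearly all of it would have to be affected to erase the monomer bands. With 20 µg of denatured coat extract per lane, weaker bands or some additional larger material are more plausible than complete loss.

The anti-CgeA blot should therefore show one main band at about 14 kDa in wild-type 168 and two, at about 14 and 23 kDa, in each engineered strain. The anti-CagA blot should show no specific band in 168 and one at about 23 kDa in each engineered strain, aligned with the upper anti-CgeA band. This pattern should hold across all three batches.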